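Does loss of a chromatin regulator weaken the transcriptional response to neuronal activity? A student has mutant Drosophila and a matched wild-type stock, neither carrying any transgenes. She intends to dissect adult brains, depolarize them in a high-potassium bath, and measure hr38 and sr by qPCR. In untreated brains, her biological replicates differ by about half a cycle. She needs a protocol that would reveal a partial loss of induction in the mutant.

The usual practice is to collect RNA an hour after stimulation begins, but that interval belongs to optogenetic and thermogenetic firing and is too short for potassium-treated brains. Their response develops more slowly, for unknown reasons. Since the expected cycle shift is log2(fold change), the two- to threefold rise in hr38 at one hour amounts to little more than a cycle. The shift in sr is about as small as this student's scatter. A partial defect would be hard to see against so weak a wild-type response.

She should instead incubate for 90 minutes without interruption and lyse at once. The bath should contain 85–90 mM KCl, with NaCl lowered by the amount of KCl added to preserve osmolarity. Each genotype needs a 90-minute saline control and a freshly dissected control, so that incubation stress can be separated from depolarization. Her main marker should be hr38.

This timing rests on little evidence and may precede the peak. Wild-type samples taken at 60, 90 and 120 minutes would let her check it before using the mutants.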